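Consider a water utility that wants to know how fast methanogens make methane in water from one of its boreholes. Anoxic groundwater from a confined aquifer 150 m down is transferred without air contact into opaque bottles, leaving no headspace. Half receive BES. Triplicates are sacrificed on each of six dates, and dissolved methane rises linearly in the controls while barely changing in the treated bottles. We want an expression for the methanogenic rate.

Begin with what changes the concentration in a sealed bottle. Let C₀ be the starting methane concentration, M the methanogenic rate and B the net rate of any background processes. At steady rates, a control bottle follows:

Ccontrol(t) = C₀ + (M + B)t

BES removes a fraction e of methanogenesis. If it also causes extra net production S by another route, a treated bottle follows:

CBES(t) = C₀ + [(1 − e)M + B + S]t

Subtracting the slopes eliminates the background:

control slope − BES slope = eM − S

The term S matters in oxygenated, illuminated water, where BES can stimulate methane production, possibly by affecting photosynthetic bacteria. This sample is anoxic water from deep underground, incubated without light. Those conditions are absent, so we drop S and obtain the usual relation:

control slope − BES slope = eM

The treated bottles accumulate almost nothing, which indicates nearly complete inhibition. With e close to one, M is simply the difference between the slopes.

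The calculation follows directly.

1. Express all concentrations in the same units, such as nanomoles per litre, and all times in days.

2. Regress concentration on time for each treatment. Every bottle was sacrificed once, so each supplies one independent point. The intercept accounts for methane already in the groundwater.

3. Inspect the residuals to confirm that a constant rate describes the whole interval.

4. Subtract the treated slope from the control slope to obtain M.

5. Combine the standard errors of the slopes as SE(M) = √(SEcontrol² + SEBES²).

Give the utility this difference, in nanomoles per litre per day, as the methanogenic rate in the sampled water at the incubation temperature. Any methanogens that escaped inhibition would make it a slight underestimate.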